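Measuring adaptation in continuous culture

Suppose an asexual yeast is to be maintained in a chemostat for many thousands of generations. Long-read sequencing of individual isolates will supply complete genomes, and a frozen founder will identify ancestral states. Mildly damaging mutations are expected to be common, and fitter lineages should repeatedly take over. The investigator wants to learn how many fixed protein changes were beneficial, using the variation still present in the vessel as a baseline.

The McDonald–Kreitman estimate is kA − kS × R, where R = PA/(PS + 1). Here k counts substitutions, P counts variants, A denotes amino-acid changes and S denotes synonymous ones.

In simulated, fully linked genes with frequent sweeps and many weakly harmful mutations, using only derived frequencies of 15–75% inflates this estimate, because harmful passengers fix and are scored as adaptive. Yeast behaving likewise would appear too adaptive. However, widening the window can deepen an underestimate.

Calculate it for both 15–75% and all unfixed variants from 15% upward, bootstrapping whole genomes. Agreement means the window matters little. Otherwise, bootstrap these diagnostics, whose reliability outside simulations is unsettled:

- D1 = R(low) − R(medium).
- D2 = WA(medium) − WA(high).
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all variants).

Low, medium and high mean below 15%, 15–75% and above 75%. W averages i times the number of variants found in exactly i genomes over every i in a class, including zeros.

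Strongly negative D2 with small or negative D3 suggests both estimates are low, so try asymptotic extrapolation. Otherwise, clearly positive D1 favors widening. Near-zero D1, negative D2 and large D3 favor 15–75%. Report both estimates, and resolve mixed signals by simulating the culture and choosing the more accurate window.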